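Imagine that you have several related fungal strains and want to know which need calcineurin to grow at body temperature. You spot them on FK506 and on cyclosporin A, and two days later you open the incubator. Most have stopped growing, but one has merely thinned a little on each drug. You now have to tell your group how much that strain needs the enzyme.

Tell them that it probably needs calcineurin more than those plates suggest. FK506 works through FKBP12 and cyclosporin A through cyclophilin A, so their agreement feels convincing. Yet each must get in, stay in and find enough partner, and both can fall short in one strain. The sensitive relatives only prove that your stocks work.

So make two independent catalytic subunit deletions per background, ideally with native locus complementation. Spot fivefold dilutions at 24°C and 37°C for 48 hours. An untreated mutant losing n spots against its untreated parent is down roughly 5^n-fold, before allowing for any defect at 24°C. If it grows worse than the drugged parent, inhibition was probably incomplete.

Suppose it still beats the other mutants. Agar may be flattering it, so follow triplicate shaken cultures at both temperatures for up to 96 hours. Its lead may disappear.

The evidence for this pattern is narrow, so measure your own gap. And drug the mutants too, because toxicity through other targets can make an inhibitor overstate dependence.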